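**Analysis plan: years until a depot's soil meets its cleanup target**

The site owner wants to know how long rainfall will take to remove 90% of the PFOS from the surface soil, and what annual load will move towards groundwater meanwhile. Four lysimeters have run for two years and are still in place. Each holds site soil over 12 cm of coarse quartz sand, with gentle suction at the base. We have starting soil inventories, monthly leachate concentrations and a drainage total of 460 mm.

Both forecasts depend on release from the soil, so we will establish that first. Drained sand stores PFOS at air-water interfaces, and using leachate alone would understate the load and exaggerate the cleanup time.

1. We will estimate the drainage needed for breakthrough as D = L(θ + KA), using bed thickness L, water content θ, interfacial partition coefficient K and interfacial area per volume A. Provisional values of θ = 0.07, K = 0.15 cm and A = 43 cm⁻¹ give about 780 mm, well beyond our 460 mm. Most released PFOS may therefore still be in the sand.
2. We will extract each bed with its pore water, define release as bed mass plus leachate mass, and check the balance against the remaining soil.
3. Because the provisional values are weakly established, we will compare PFOS and bromide breakthrough in matching unsaturated sand and vary K from 0.03 to 0.6 cm.
4. We will fit a transport model with separate soil and sand layers, then remove the sand to forecast annual load and time to 90% removal. Both will be reported as ranges.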